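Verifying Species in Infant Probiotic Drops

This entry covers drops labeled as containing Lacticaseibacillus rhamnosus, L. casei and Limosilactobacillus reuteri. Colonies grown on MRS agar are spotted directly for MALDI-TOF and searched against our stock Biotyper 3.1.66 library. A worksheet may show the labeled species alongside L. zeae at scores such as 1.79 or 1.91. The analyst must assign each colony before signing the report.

1. Treat L. zeae at 1.700–1.999 as probable L. rhamnosus. Although L. casei is the closer relative, L. rhamnosus can miss its own thirteen reference spectra.
2. Run L. rhamnosus-specific PCR first, because it tests the likeliest answer.
3. Include L. rhamnosus as the positive control and L. zeae, L. casei and L. paracasei as negatives, to expose cross-reactions.
4. Rename only after independent confirmation, because evidence for this pattern is limited.
5. If amplifiable DNA tests negative, assay for L. casei and L. paracasei, which remain possible.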